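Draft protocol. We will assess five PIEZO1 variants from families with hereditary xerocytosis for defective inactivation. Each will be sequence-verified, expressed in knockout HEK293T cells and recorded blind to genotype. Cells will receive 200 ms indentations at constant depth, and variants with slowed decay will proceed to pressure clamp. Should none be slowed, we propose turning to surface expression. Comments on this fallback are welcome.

Comments. Admission to the second test depends on a first test in which the load is free to dwindle. Deformed soft matter relaxes, and a response that tracks the load may end on time even when its internal brake is broken. Following up only positives leaves such misses undiscovered.

For these variants, cell relaxation probably causes deactivation that is then fitted as inactivation. A family's variant could be recorded as kinetically normal despite a substantial defect.

Normal poke decay should therefore not exclude any variant from pressure clamp. Findings vary among labs, so establish whether the assays agree for this panel before turning to surface expression.

1. Make cell-attached pressure clamp the first assay for all five variants and matched wild type, at −60 mV in high-potassium bath.
2. Apply 500 ms steps in 5 mmHg increments to about −80 mmHg, allowing roughly ten seconds for recovery.
3. Average the ratio of peak to end current over three near-saturating pressures, and compare it statistically with wild type.
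4. Measure availability as the −60 mmHg peak immediately after 500 ms at −20 mmHg, divided by the rested peak.
5. Report normal stretch-evoked inactivation only where both ratios match wild type. Leave any variant tested by poking alone unresolved.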